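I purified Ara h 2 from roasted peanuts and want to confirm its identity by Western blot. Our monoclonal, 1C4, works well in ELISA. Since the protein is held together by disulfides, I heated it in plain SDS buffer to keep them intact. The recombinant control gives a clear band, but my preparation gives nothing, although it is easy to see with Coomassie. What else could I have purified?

It may well be Ara h 2. Without reduction, 1C4 can completely miss the roasted peanut protein while still detecting recombinant protein, so your control cannot validate these conditions. Neither the disulfides nor ELISA success justifies leaving out reductant.

Split both samples, heat them in SDS buffer with and without 75 mM DTT at 95 °C for 10 minutes, and blot 2 µg per lane, spacing the conditions apart. Two bands near 16–18 kDa after reduction support identity, even if the other lane stays empty. Other antibodies may need intact disulfides, so test each both ways.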